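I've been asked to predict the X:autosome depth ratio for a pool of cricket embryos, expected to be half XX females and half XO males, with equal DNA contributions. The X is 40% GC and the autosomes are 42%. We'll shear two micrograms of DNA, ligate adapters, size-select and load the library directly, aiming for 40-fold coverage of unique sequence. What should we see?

I'm treating read counts as copy counts for sequences of different composition. If preparation copies one kind less efficiently, it will read low however deeply we sequence.

That two-point gap reminds me of *Strongyloides ratti*, where amplified libraries from XX larvae can give a ratio near 0.68 and suggest 64% males. PCR probably loses the very AT-rich X fragments. Other labs' results are mixed, so with that material I'd check known females first.

But that explanation needs library amplification acting on extreme sequence. Our library goes from ligation to loading without PCR, and both chromosome classes have moderate GC. These are ordinary conditions for reading dosage from depth.

I'll use the usual relation, R = 1 − m/2, where m is the male fraction. With half the embryos male, I expect about 0.75.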